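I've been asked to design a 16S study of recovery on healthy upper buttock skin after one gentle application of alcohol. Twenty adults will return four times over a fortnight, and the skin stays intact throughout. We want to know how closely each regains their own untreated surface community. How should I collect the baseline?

People differ greatly in their skin bacteria, but comparing each with themselves takes care of that.

I am choosing a reference for a disturbed surface, though, and a reference can be mostly contaminants if reaching it removes the inhabited material. In tape stripping, about 15 strips can leave buttock skin without detectable bacterial DNA, making later samples look falsely unrecovered. Labs disagree, so there I would check by qPCR, expecting to put a 10-strip baseline on its own patch, opposite the 15-strip wounds.

That problem requires layers to be removed before the reference is taken. I'm removing none, and the community I want is the one on top.

An ordinary pretreatment baseline will do. I'll swab an untreated 2 cm² patch with about 50 firm strokes, process it with the usual blanks, and compare that person's follow-ups with it.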